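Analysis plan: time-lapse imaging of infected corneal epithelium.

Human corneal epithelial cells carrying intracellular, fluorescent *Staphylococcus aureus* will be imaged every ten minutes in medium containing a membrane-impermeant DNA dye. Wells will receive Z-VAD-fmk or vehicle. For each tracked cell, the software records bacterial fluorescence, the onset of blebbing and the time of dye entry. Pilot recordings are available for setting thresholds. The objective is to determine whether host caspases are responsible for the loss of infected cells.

Dye entry records membrane failure, which both host and bacterial enzymes can bring about. Cytosolic *S. aureus* secretes staphopain A, a cysteine protease that drives blebbing and much of early epithelial lysis. Z-VAD-fmk inhibits this enzyme as well as caspases, so delayed dye entry cannot be assigned to the host. Adjusting for bacterial fluorescence will not correct this, because invasion, escape from phagosomes and initial replication do not require the protease.

**Enzyme assay.** Purified staphopain A will be assayed on a fluorogenic substrate across drug concentrations spanning the imaging dose, alongside vehicle, enzyme-free and E-64 wells.

**Primary comparison.** Drug and vehicle will be crossed with wild-type, staphopain A-deficient and complemented strains. Extracellular protease will not replace complementation, since killing requires bacteria in the cytosol.

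**Calculation.** For each well and time, D is the dye-positive fraction minus that in uninfected wells given the same treatment. Protection is 1 − (D with drug / D with vehicle), summarized across independent experiments.

**Duration.** Recording will last at least ten hours and continue until vehicle-treated mutant infections clearly exceed background. The mutant kills late, and an earlier ratio would have a denominator near zero.

**Interpretation.** Protection retained in the mutant will indicate another target, possibly caspases, cathepsins or calpains. Protection lost in the mutant and restored by complementation will be considered compatible with either direct staphopain inhibition or downstream caspases.

**Independent caspase test.** Caspase-knockout and parental cells will be compared, and a caspase reporter will be timed against dye entry. Late reporter activation will not count as evidence of cause.

**Reporting.** Cross-inhibition is established only for purified enzyme, and the strain-by-drug and knockout controls have not been validated for this purpose. If they are incomplete, we will state the percentage protection and time point, identify both caspases and staphopain A as drug targets, and make no claim of caspase dependence.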